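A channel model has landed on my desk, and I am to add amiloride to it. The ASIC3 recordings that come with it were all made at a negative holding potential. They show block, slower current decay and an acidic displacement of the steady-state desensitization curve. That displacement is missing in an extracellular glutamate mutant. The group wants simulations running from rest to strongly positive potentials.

My first thought is to make block depend on voltage and keep the gating terms constant. That would exaggerate the desensitization shift roughly fivefold at the positive end. The shift almost disappears as block weakens, perhaps because amiloride in the pore obstructs desensitization. The slower decay persists, so each effect needs its own measurement.

I therefore need concurrent control and drug curves at −70 and +50 mV, with identical calcium and pipette solutions. From pH 8, I will condition for 20 seconds, with drug present only then, and test at pH 6. Longer conditioning will check equilibration. I will space points 0.05–0.1 units apart near the midpoint, retain acidic ones, and fit 1/[1 + 10^(n(pH50 − pH))] with n free. Control-minus-drug midpoints, fractional block and decay constants then enter the model separately.

The mutant cannot justify a constant shift. If its drug-free midpoint has moved, it may simply desensitize abnormally. Two voltages also cannot define the shape between them, so I will record intermediate ones before trusting an interpolation.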